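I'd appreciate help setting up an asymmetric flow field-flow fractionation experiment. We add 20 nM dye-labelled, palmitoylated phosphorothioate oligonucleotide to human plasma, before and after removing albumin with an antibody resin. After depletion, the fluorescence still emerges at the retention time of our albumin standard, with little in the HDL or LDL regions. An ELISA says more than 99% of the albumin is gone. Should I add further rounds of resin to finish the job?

Check the other carriers first. Your channel separates by size, so it cannot distinguish albumin from similarly sized proteins. Phosphorothioate backbones bind histidine-rich glycoprotein (HRG) tightly, and that could hold the peak in place even after perfect depletion.

Measure residual albumin, HRG, transferrin, HDL and LDL in the treated sample. Resin can remove bystanders, and it produces none of the compensation seen in knockout animals. Determine each Kd by fluorescence polarization, with and without palmitate.

Then calculate w = C/Kd from molar binding-site concentrations, estimate each share as w/(1 + Σw), and total the shares for each retention window. For illustration, 4 µM leftover albumin at a Kd of 200 nM weighs 20, whereas 1 µM HRG at 5 nM weighs 200. Lipoproteins typically weigh tens, so little signal there is reasonable.

HRG is only a candidate. Remove it selectively and add it back to see whether the peak falls and returns. Include free probe and unconjugated oligonucleotide runs, and remember that rapidly dissociating complexes can be lost during separation.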